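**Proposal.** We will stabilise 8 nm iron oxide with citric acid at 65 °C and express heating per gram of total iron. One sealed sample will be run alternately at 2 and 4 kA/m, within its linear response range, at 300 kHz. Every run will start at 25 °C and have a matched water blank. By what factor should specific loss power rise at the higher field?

**Review.** Extra warmth from the coil at higher current is the customary objection, and the matched blanks answer it.

The normalization does use an inclusive total to represent one component, which overstates that component whenever others contribute. Alginate yields are inflated in this way when a mixed seaweed precipitate is weighed as pure. Here, warm citric acid may well leave half the iron in dissolved or ultrasmall forms that give negligible heat, so an absolute value for the particles would need their magnetic mass.

To distort a ratio, however, that inactive share must differ between the measurements. Both use the same sealed sample, so the mass cancels. In the linear range, power goes as the square of field amplitude. Expect about a fourfold rise, and proceed with total iron as written.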